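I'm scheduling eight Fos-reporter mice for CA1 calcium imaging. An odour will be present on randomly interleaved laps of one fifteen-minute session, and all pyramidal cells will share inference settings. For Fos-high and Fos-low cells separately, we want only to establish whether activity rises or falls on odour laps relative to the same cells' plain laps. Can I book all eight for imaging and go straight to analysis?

Two cell classes read through one conversion do make me pause, because a class that gives more signal per event looks busier than it is. Fos-induced CA1 cells give smaller transients per spike in slices, despite similar kinetics, so shared settings probably undercount them relative to their neighbours.

To mislead you, though, that difference must lie between the things being compared. You are comparing each cell with itself, and interleaving spreads any slow drift over both lap types. A weak signaller is weak on both, so its rise remains a rise and its fall a fall.

Book all eight and keep your settings. Take each cell's odour-minus-plain difference, average within each class and mouse, and report the direction for each class, with mice as replicates.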